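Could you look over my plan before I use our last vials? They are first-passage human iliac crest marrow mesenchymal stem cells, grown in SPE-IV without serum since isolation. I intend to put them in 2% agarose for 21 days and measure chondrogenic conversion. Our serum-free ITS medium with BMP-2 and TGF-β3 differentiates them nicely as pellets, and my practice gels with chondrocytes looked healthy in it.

Neither reassuring result tells you whether these stem cells will survive embedding. After serum-free expansion, they can die in agarose within about ten days in medium that supports both pellets and embedded chondrocytes.

Add SPE-IV to your induction medium at 5% of the final volume, from casting until harvest. This helps keep the cells alive while still allowing differentiation. Nobody has identified the protective component, so ITS+ with albumin is not a proven substitute.

Cast 100 µL disks at 9 million cells/mL. Replace the medium daily for three days and every two to four days thereafter. Spare a few disks for an unsupplemented control, and compare live/dead staining in undigested gels near day 10. That check matters because the dose has only limited evidence behind it.

On day 21, release the cells with agarase and measure intracellular procollagen IIB by flow cytometry, using a fixable viability dye to exclude dead cells. You may have to exclude about half, possibly because of the release, so take your survival figure from undigested gels.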